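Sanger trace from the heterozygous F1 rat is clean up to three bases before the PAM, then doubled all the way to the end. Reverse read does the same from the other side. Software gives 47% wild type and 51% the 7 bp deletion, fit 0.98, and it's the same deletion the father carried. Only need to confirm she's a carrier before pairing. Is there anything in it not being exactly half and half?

No, 47% and 51% is half and half within the precision of the method. She's a carrier, so go ahead and pair her.

A few percent either way comes from uneven peak heights and slight differences in amplification, and the missing 2% is just signal the model didn't fit. The doubling starts where Cas9 cuts, both reads agree, and the deletion matches her father's. As an F1, she inherited that allele through the germline, so founder mosaicism isn't a concern either.

Keep some of her DNA as the heterozygous control for her litters. If you pair her with another carrier, expect about a quarter homozygotes, provided they're viable. Their traces will look clean, like wild type, so align them to the reference to spot the missing 7 bp.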